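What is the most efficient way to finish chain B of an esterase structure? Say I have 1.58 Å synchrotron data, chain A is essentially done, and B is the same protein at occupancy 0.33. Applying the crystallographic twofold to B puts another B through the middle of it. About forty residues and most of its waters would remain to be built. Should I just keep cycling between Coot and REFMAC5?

A one-third-occupied chain passing through its own twofold mate is the thing to notice. More ordinary cycles will leave you fitting two weak, superimposed images. With 1.58 Å data and a finished A, use a temporary tripled cell, where those forty residues could be much easier to place.

Exclude twinning, incorrect symmetry and missed superlattice spots first. Then triple an axis that packs without clashes. Taking c as the example, copy A by one and two original c translations, keep a single B, and make everything fully occupied. Reindex to (h, k, 3l) and create free-R flags for the complete reflection list, carrying over your existing ones.

REFMAC5 now fills the unmeasured two-thirds from your model. This splits the images but adds no experimental information, so keep validating geometry and rotamers. Correct B and one A, regenerate the copies, and refine with noncrystallographic symmetry restraints. Difference peaks retain the original repeat, so place waters by their contacts.

Afterwards, restore the measured cell, delete the duplicates, and set B and its waters to 0.33. Refine once, check R-free and difference density, and deposit that model.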